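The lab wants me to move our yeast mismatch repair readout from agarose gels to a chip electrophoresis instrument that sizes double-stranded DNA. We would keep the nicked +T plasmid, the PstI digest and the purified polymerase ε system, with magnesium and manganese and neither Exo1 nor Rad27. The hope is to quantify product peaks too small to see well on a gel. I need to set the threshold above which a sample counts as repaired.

Setting the threshold from instrument noise would miss a background that is real DNA. PstI nicks one strand at an unrepaired +T site, and most opposing nicks within five nucleotides let the duplex come apart. The chip will put those pieces in the same peaks as repaired product, however sensitive it is.

My blank must therefore be a full reaction minus polymerase alone. Untreated plasmid, or a mixture missing Msh2-Msh6, Mlh1-Pms1, PCNA or RFC, lacks working nicking machinery and could set the bar too low. I will also move us to a CC mispair, keeping the blank because nicked CC still cuts slightly.

Each 100 ng sample gets the linearizing enzyme and 2 units of PstI for an hour at 37 °C. Using the DNA mass in each peak, I will calculate 100 × fragments / (fragments + full-length linear DNA). Every report will show the raw blank beside the sample, and I will put the threshold above the spread of replicate no-polymerase reactions.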